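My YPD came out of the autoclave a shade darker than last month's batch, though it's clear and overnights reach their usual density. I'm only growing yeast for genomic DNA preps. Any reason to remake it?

No, go ahead and use it. Slight darkening comes from glucose reacting with amino compounds in the peptone and yeast extract during autoclaving, and it varies with how long the bottles stay hot. Your medium is clear and the cultures reach their usual density, so I wouldn't expect any effect on DNA yield or quality.

If you'd like more consistent batches, autoclave the yeast extract and peptone in 900 mL of water, then add 100 mL of sterile 20% glucose. Taking bottles out promptly after the cycle also helps. I'd only remake a batch that was dark brown, turned cloudy or gave noticeably poorer growth.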